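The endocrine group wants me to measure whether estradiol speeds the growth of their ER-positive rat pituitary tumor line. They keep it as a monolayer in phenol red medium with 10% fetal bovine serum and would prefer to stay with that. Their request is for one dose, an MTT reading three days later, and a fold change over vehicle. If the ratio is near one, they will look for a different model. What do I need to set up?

I would not want them to drop the line over a flat single-dose result. In ordinary serum, the breast cancer lines T47D and MCF-7 release something into unchanged medium that raises baseline growth and blunts the response to estradiol. Complete daily replacement increases their response, whereas adding more hormone to the old medium does not. For rat pituitary cells that benefit is possible but not established, so I will build the comparison into the first run.

First, I will seed 12-well plates at about 10,000 cells/mL, with replicate vehicle and estradiol wells for each of three conditions. Two conditions will use the group's usual medium. The third will use stripped serum in phenol red-free medium as a positive control, since that gives a large response in the breast lines.

After one day, I will remove all the medium and add the appropriate fresh medium with 1.1 nM estradiol or matched vehicle. One ordinary-serum set will then stay untouched. In the other, I will completely replace medium and treatment on each of the next two days. Its vehicle wells need the same changes, because in the breast lines replacement itself slows control growth.

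Three days after the first treatment, I will count cells. The group can have MTT readings from parallel wells, but MTT measures metabolism, so the counts will decide. Within each condition, I will divide the mean estradiol count by the mean count of its own vehicle wells.

If these cells behave like the breast lines, the ratio will be higher with daily replacement, and I will make that the group's protocol. Should only stripped serum give a response, I will move the assay into it. If nothing responds, I will check ER status and the estradiol stock before anyone orders another line.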